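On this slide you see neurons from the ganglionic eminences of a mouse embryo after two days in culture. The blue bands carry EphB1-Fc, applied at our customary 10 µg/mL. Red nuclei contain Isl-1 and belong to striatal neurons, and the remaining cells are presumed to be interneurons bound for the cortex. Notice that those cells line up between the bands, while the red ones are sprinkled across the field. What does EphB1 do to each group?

You can answer for the interneurons, but you cannot yet answer for the red cells. It is tempting to let one group serve as the positive control for the other. Yet holding a cell in place can take more protein than turning a cell aside. A neuron may register the band and crawl straight across it.

So we go five times higher. We cluster 50 µg/mL EphB1-Fc with 80 µg/mL anti-human IgG, and in the same session we prepare 10 µg/mL with 30 µg/mL. Each gets its own control, with equimolar Fc and the same antibody concentration. For each cell type, we divide the density on the bands by the sum of the densities on and off them. Controls should give about one half. On the stronger coating, expect the red cells to rise above that value while interneurons stay below it.

Sticky or attractive bands would also collect cells, so we film them before claiming arrest. And little evidence defines the best concentration, so titrate your own batch.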